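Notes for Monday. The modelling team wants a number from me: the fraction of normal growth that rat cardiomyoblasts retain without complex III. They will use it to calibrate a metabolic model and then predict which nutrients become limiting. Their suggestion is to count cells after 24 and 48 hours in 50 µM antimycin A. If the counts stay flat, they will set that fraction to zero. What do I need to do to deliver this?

I should run several lots of antimycin A from different suppliers side by side, and give the team a value for each. In rat H9c2 cardiomyoblasts, this treatment arrests growth with some lots and leaves it largely intact with others. One vial could give me a beautifully repeatable zero that reflects my purchase, and every nutrient prediction would inherit it.

I'll use one serum batch throughout. A day after seeding, I'll take baseline counts and treat four wells each with DMSO, 10 µM rotenone or 50 µM of each lot. I'll count nuclei at both times, with BrdU labelling in parallel wells. For each lot, the fraction is ln(final count/baseline count) divided by the same quantity for DMSO.

Averaging conflicting lots would give a number describing none of them. Dropping the odd one is unsafe too, since it might inhibit complex III most completely. My first move in that case would be to titrate each against oxygen consumption and try myxothiazol.

I'll ask the team to leave the parameter unfixed until they have my table of separate lots.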